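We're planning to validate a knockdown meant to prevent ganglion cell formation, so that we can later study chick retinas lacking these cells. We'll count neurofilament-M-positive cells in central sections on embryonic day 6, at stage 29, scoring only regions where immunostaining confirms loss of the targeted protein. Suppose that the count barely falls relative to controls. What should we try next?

Most people would blame poor delivery, but you'll be scoring only where the protein is gone.

I would look at the readout, which equates one marker with one cell type at a particular age. Expression that is restricted at one time of life can be broad at another, and the extra cells then get mistaken for the intended ones. Worm researchers meet this with the neuronal rab-3 promoter, whose transgenes can turn on in the aging intestine, so that a supposedly neuronal effect may belong to the gut.

Your marker is broad early. Neurofilament-M transiently appears in precursors of every retinal neuron class, so those cells could hold the count up despite a loss of ganglion cells, especially if the blocked cells become other neurons instead. You might discard a knockdown that works. Switching to RA4 repeats the problem, and selecting migrating or vitreal cells still admits amacrine and horizontal precursors.

Before redesigning anything, stain adjacent sections for Islet1 (1:50) and Prox1 (1:5,000). Count Islet1-positive, Prox1-negative nuclei through the full thickness, at matched distances from the optic nerve head. Hu C/D (1:100) can replace Islet1 if you use it throughout. With either, exclude cells containing choline acetyltransferase or cross-check with Brn3a, because at day 6 the first cholinergic amacrine cells could otherwise pose as ganglion cells that escaped your knockdown.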